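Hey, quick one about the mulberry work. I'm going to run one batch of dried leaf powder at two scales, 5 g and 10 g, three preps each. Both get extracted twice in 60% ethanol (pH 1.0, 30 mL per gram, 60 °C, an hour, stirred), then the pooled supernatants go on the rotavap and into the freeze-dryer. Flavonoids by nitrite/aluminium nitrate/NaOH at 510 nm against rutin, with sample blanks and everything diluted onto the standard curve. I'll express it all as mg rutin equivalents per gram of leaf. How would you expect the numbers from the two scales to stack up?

Both scales use the same powder, solvent ratio, temperature and time, so a difference per gram would have to come from a step that does not scale proportionally.

Two extractions could leave some flavonoid in the residue, which neither blanks nor standards would reveal. However, the fraction left depends on partitioning and retained liquid per gram, and both are matched at 30 mL per gram. Incomplete recovery would lower both results equally. Separating them would require appreciably poorer heating or mixing in 300 mL than in 150 mL, which is unlikely over a stirred hour.

If the scales disagreed despite good controls, the likelier source would be evaporation. The pooled volumes are about 300 and 600 mL, so the larger spends longer on the rotavap in increasingly concentrated acid. Acid can hydrolyse flavonol glycosides to aglycones, which respond differently in this assay, and fresh rutin standards would not show that change. However, both extracts have already spent two hours at pH 1 and 60 °C. Roughly another half hour to an hour with a bath near 40 °C should add comparatively little, provided neither is left hot and nearly dry.

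The two scales should therefore give essentially the same mg rutin equivalents per gram of leaf, within preparation scatter of roughly 5 to 10%. The 10 g preparations should yield about twice the dried extract and twice the total rutin equivalents. Shared extraction losses or hydrolysis may shift the absolute value, but should leave that agreement intact.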